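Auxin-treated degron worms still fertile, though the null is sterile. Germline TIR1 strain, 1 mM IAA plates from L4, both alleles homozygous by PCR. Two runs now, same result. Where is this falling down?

Most likely the protein isn't being depleted enough, or L4 is too late. Image or blot the target with and without auxin, and put a known germline degron strain on the same plates. Gonads are best, since somatic protein can mask depletion in whole worms.

1. If the target disappears, suspect timing. By L4, much of germline development has happened and sperm production is under way. Start from L1, and score brood size and hatching daily, since early progeny can hide later sterility.
2. If the control fails too, remake the plates. Add fresh IAA to agar cooled to about 55 °C, store them cold and dark, and use thin lawns. Try 4 mM alongside 1 mM, with an ethanol control.
3. If the control works but your target persists, TIR1 may be silenced, which PCR won't reveal. Check its fluorescent tag, if it has one, and thaw an earlier stock or recross if it's dark. With active TIR1, sequence the degron, check that it tags all relevant isoforms, and consider moving it to the other terminus.
4. If germline depletion from L1 looks complete, the gene may be needed in the somatic gonad. Try somatic TIR1, alone and with the germline driver.

I'd set up L1s on fresh 1 and 4 mM plates next. Should a trace of protein still be enough for fertility, combine auxin with RNAi.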